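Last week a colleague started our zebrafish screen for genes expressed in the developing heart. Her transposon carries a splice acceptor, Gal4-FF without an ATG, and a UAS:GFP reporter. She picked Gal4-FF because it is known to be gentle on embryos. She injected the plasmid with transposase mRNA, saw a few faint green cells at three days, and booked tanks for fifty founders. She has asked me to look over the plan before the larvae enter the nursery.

I would wait, because those fifty founders could yield no lines. Without an ATG, Gal4 is made only as a fusion at the trapped gene's own level, where attenuated Gal4-FF probably falls below detection. She should default to Gal4-VP16, whose overexpression toxicity has not been evident in such fusions. The evidence covers one backbone, so she should check hers. Inject each version at 25 pg with 25 pg of transposase mRNA, and image at three days with identical settings. If Gal4-FF is dimmer, raise the brightest 20–30% of the Gal4-VP16 embryos instead.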